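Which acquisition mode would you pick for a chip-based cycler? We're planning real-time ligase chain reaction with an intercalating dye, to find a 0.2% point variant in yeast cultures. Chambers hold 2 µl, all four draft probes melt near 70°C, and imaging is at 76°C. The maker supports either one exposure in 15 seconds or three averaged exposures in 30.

Averaging assumes that the sample is unchanged by the wait. With an active enzyme present, waiting can create unwanted product, and amplification then enlarges it.

In your chambers, the ligase would probably seal probes that pair transiently with parental DNA or each other. You could get smoother curves but earlier negatives, and lose the variant among them.

LCR read holds seem to allow such joining even 5–10°C above predicted probe Tms, with detection and quantification limits up to about threefold poorer for ten added seconds. That remains a suspicion for your chip. Start with the single exposure, and trim one probe per strand to a Tm of 65–67°C. To settle it, run frequency standards and about 25 parental samples in both modes. Keep the 15-second hold if it reads reliably and gives the lower limits, as it should.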